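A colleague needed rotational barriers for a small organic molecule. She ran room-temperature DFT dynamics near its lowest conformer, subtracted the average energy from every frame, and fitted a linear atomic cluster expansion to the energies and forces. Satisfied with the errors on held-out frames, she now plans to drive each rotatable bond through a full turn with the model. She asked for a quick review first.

Refit before scanning. The interaction terms vanish as atoms separate, so subtracting the average makes free atoms as stable as the molecule. An unsampled barrier can then become an energy drop, even with every bond intact.

Compute ground-spin-state isolated-atom energies E0(Z) with the same DFT settings, and fix the one-body terms to them. Fit forces and E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z, without centering or an intercept. Accept slightly worse held-out errors. Direct evidence is limited, so verify one full rotation with DFT.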